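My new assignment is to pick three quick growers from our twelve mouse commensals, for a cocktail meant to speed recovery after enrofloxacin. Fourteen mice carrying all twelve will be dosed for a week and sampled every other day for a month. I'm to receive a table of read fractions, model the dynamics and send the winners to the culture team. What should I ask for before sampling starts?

I need total loads more than anything else. With fractions alone I'd be fitting Lotka-Volterra equations to log-ratios, as though bacterial numbers never moved. If they move a lot, the growth rates can part company entirely with an absolute fit, even while interactions and drug responses remain similar. That knowledge goes no further than one set of antibiotic-treated mouse data, but my setting is close, and growth is my whole selection criterion.

First, I'll request cell counts per gram for every pellet, calculate s = load/mean load, and take the variance of s.

Second, I'll choose an ever-present reference strain whose log fraction varies least. Shopping around for another is unlikely to save the growth rates, since reference choice makes little difference to accuracy in simulations. For drug responses, I'll re-express effects against the strain steadiest during dosing. That might reveal the signs of strong absolute effects, but with a single network behind the idea, I'll verify them in the absolute fit.

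Third, I'll drop mice in turn and move the growth and interaction penalties up and down. Fractions sum to one, so the penalties determine how much change gets called growth. Anything that flips sign or changes rank is out.

Fourth, I'll fit the absolute model to fractions multiplied by s. Both fits get ridge, because elastic net could discard different terms. After subtracting the reference strain's parameters from the others, I'll correlate growth, interactions and drug responses separately.

Is all this certain to find the fastest strains? It isn't. Matching fits could share an error, and the variance threshold of about 1 is only a guide.

I'll nominate strains from these rates only if the variance is comfortably under 1 and the rates are stable and match the absolute fit. Failing that, I'll ask for direct growth measurements before naming any.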